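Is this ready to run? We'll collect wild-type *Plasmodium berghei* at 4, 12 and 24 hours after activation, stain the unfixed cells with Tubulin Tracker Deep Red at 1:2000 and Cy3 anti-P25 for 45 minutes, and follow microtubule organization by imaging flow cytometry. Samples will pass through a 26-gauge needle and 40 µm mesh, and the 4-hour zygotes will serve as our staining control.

Most people would ask about clumps, but your needle and mesh cover that. My hesitation is that one kind of specimen is vouching for another. A probe that enters the first easily may be stopped by the second, leaving a convincing blank. In whole mouse embryos, RNA probes can label the limb yet miss weak expression in the dense jaw, possibly because they penetrate it poorly.

Your zygotes are like that limb. They label directly, whereas intact 24-hour ookinetes can exclude this dye, so you could record microtubule loss in cells with a full array. Experience is mixed across labs, so see whether yours do.

Add a 24-hour tube given 250 µg/mL lysophosphatidylcholine for 2 minutes, wash it, and stain it beside the untreated one. Pair the 12-hour sample too, since nobody knows when the barrier appears. Select ookinetes by P25 and shape, and look for peripheral signal that depends on treatment. Only some are likely to label, so report the percentage and leave the dark ones unscored.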